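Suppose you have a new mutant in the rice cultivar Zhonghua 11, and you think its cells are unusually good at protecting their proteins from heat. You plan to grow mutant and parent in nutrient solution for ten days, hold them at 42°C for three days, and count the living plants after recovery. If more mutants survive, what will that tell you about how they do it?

Very little so far, because those shoots dry out even with their roots submerged. Zhonghua 11 survives this heat better in saturated air than at 65% relative humidity, and saturated air shrinks the lead of a mutant that conserves water. So heat both lines at both humidities, choosing a duration that keeps them short of full survival. Alongside your counts, measure leaf relative water content through 36 hours. If the mutant stays wetter at 65% and its lead narrows in saturated air, credit water retention with that share, and pursue protein protection for whatever remains.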